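# Scoring tubulin glutamylation in lysates: exclude the middle band

When you compare glutamylase variants by blotting cell lysates with the polyglutamate antibody polyE, signal in the tubulin region may not all track tubulin modification. In TTLL11-transfected HEK293T cells, polyE stains an unidentified band between α- and β-tubulin. This band persists with the microtubule-binding mutants I594W and R601E, while tubulin glutamylation falls markedly. Measuring the whole region, or taking the first band below α as β, could therefore make defective mutants look active on tubulin.

## Why it happens

These mutants glutamylate tubulin poorly because they bind microtubules poorly. The middle band is probably a separate protein that TTLL11 modifies without needing normal microtubule binding.

## What to do

1. Run empty vector, wild type, catalytically dead E441G and binding-defective I594W alongside your variants, at similar enzyme expression.
2. Resolve the bands on a 10% gel (stock of 40% acrylamide and 0.54% w/v bis; 375 mM Tris-HCl, pH 9; 0.1% SDS, Sigma L5750) with a 3.5% stacking gel (125 mM Tris-HCl, pH 6.8; 0.1% SDS). Run at 150 V for 80 minutes in 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS.
3. Probe with polyE, and locate both α- and β-tubulin with their own antibodies.
4. Box the three bands separately, and exclude the middle one from normalised tubulin activity.

## How to check

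With I594W, expect the α and β polyE signals to fade, though not necessarily vanish, while the middle band remains. If I594W resembles wild type, recheck band assignment and enzyme expression. A middle band that is just as strong with empty vector and E441G is ordinary background. One that depends on active TTLL11 cannot be removed by subtracting those controls. If tubulin antibodies stain it, it may be a minor tubulin form, but still score it separately.

## How far it reaches

This pattern holds in HEK293T cells overexpressing I594W or R601E, which retain some binding. Don't assume that it carries over to variants with no binding, endogenous TTLL11, other TTLL enzymes or other cell types.

## When the usual reading is right

A polyE blot correctly distinguishes wild type from E441G, which stays at background. If your question is total polyglutamylation on any protein, include the middle band. If nothing appears between α and β, confirm that both fade with I594W before trusting them, as the extra band could overlap either on your gel.

When your question is activity on tubulin, identify α and β independently and count only those two bands.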